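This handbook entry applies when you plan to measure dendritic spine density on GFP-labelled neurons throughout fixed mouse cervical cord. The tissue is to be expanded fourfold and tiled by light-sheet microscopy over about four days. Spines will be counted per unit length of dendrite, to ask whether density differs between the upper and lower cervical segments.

Thin spines hold little GFP, and some will wait four days to be imaged. Expanded cord dims over that period in plain water, so segments scanned last could appear to have fewer spines.

1. Prepare deionized water containing 1% (w/w) EDTP (Quadrol). This is the essential step, because with it GFP in expanded mouse cord shows little visible change over such a run.
2. Use this solution for every expansion bath, so that the gel reaches its final size with the additive already inside.
3. Measure tissue dimensions, expansion factor and refractive index afterwards. Values from plain water may not apply, and an incorrect scale distorts spines per micrometre.
4. Set the lowest exposure that reveals thin spines, because EDTP slows bleaching without stopping it.
5. Fill the chamber with the same solution, since the treatment covers imaging as well as expansion. Acquire all segments in it, and convert dendrite lengths with the factor from step 3.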